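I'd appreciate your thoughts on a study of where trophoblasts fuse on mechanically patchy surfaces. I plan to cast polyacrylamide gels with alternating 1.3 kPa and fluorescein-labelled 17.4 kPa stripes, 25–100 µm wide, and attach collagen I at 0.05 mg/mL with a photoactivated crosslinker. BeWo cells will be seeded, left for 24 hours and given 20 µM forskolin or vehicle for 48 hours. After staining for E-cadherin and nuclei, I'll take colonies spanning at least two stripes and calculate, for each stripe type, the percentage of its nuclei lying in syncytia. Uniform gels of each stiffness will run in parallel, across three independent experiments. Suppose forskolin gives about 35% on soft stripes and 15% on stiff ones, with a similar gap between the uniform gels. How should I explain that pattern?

If the stiffness explanation turned out to be wrong, I would first suspect where the cells ended up. They can migrate towards stiff stripes or settle into grooves left by unequal swelling. However, you divide by the nuclei on each stripe type, so unequal numbers alone cannot create the gap. Crowding or sorting could still alter fusion, but the uniform gels give a similar difference with no neighbouring stripe to move to. That makes redistribution an unlikely main cause, and it also argues against stripe topography.

A more troublesome error would be shared by patterned and uniform gels. Cells may pile up on soft material, making overlapping nuclei look as though they share a boundary. To explain your result, this would have to misclassify roughly one in five soft-stripe nuclei. That would take obvious multilayering, which is less likely at 1.3 kPa than on extremely soft gels, and should also raise apparent fusion in the vehicle wells. A few confocal stacks from forskolin-treated colonies would settle any doubt.

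The stiff gel also carries the fluorescein, whose background could obscure E-cadherin if the channels overlap. Missing boundaries would inflate fusion on stiff stripes, though, so this would work against your pattern. A red or far-red secondary avoids it.

I would read the result as local mechanical control of forskolin-induced fusion. Nuclei over soft matrix are about 2.3 times as likely to lie in syncytia, even within colonies spanning both materials, and the match to uniform gels suggests that cells respond to stiffness over tens of micrometres without averaging it across the colony. A plausible mechanism is that reduced spreading and actomyosin tension on soft matrix favour differentiation and membrane merging. That mechanism would need its own test, such as seeing whether myosin inhibition narrows the gap.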